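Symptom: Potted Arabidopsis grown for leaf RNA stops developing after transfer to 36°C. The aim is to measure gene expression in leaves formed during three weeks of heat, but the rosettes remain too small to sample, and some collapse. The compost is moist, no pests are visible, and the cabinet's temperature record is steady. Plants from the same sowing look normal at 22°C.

Likely cause: The air is too dry. At 60% relative humidity, evaporative demand is about twice as high at 36°C as at 22°C. Roots probably cannot keep pace even in wet compost, so extra watering is unlikely to help. In humid air, Arabidopsis can grow vegetatively at 36°C for about a month.

Remedy: Log humidity beside the rosettes while the cabinet is hot. Bring it to at least 80% with a humidifier or vented covers, then verify the temperature again. Restart with seedlings established for seven days at 17°C, and maintain the humidity until sampling. Run the 22°C controls near 55%, which gives similar evaporative demand and makes expression differences easier to attribute to temperature.

Confirmation: Look for continued leaf production. Because the threshold reflects experience in a single laboratory, test ordinary and raised humidity at the same temperature before committing a full sowing. Do not conclude that the line cannot tolerate 36°C without this check. This advice does not extend to enclosed agar plates, short heat shocks or other species.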